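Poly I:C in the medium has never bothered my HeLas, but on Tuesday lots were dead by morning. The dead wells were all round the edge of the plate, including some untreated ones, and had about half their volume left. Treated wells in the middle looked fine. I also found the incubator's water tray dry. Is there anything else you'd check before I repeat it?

This looks like evaporation caused by the dry water tray. Edge wells dry fastest, and losing half the volume roughly doubles the salt concentration, which is enough to kill HeLas. With untreated edge wells dead and treated middle wells healthy, there's no reason to suspect the poly I:C.

Before repeating, clean the tray, refill it with warm sterile distilled water, and let the humidity recover overnight. It was probably just a missed top-up, but check that the tray isn't leaking and that the inner door and gasket seal properly. Confirm 37°C with a separate thermometer, and check the CO2 once the chamber is humid again, since thermal conductivity sensors read differently in dry air.

For a quick test, fill a spare plate with your usual volume of PBS, weigh it, and leave it on the same shelf overnight. It should lose no more than a few percent of the liquid, with corner and centre wells looking level. If the edges still drop noticeably, try a spot away from the fan and door, or borrow another incubator while yours is checked.

Then repeat with the same poly I:C and dose, using freshly plated cells from a healthy flask that hasn't lost volume. Fill the outer wells with sterile PBS, about 200 µl each for a 96-well plate, and keep both treated wells and controls in the inner 60, with 150 to 200 µl of medium. If you need every well, use a breathable seal or a plate with a moat, and spread the conditions across positions.

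I wouldn't use numbers from Tuesday's plate, even from the middle, because milder evaporation can alter stress signalling without visibly harming the cells. Let anyone sharing the incubator know, as their plates may have suffered too, and put the tray on a weekly refill rota.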